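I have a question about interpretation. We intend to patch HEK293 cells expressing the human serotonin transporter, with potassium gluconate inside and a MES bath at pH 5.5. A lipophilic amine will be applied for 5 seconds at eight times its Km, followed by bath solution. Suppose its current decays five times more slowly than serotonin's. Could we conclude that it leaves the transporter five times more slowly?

That inference assumes that no fresh molecules arrive once washing begins, and your substrate can permeate the cell. Whenever a ligand drains from a nearby reservoir, many brief visits to a protein can look like one long one. Here the reservoir is the cytoplasm, and amine diffusing out of it could drive new transport cycles, making release appear slower than it is.

You are right to start at pH 5.5, but even there back-diffusion and rebinding can produce the whole difference. Experience in other labs is mixed, so find out directly. Switch from substrate into 100 µM cocaine at pH 5.5 within 100 ms, do likewise for serotonin, and fit single exponentials. Repeat with tenfold more amine, since further slowing would probably reflect residual permeation.

Serotonin should decay at about 3 s⁻¹, the pace of the potassium-dependent return step. If your amine stays slower, you have support for slow release or a slow conformational change. If it matches, the lag was rebinding, and you can say only that release is no slower than that return step.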